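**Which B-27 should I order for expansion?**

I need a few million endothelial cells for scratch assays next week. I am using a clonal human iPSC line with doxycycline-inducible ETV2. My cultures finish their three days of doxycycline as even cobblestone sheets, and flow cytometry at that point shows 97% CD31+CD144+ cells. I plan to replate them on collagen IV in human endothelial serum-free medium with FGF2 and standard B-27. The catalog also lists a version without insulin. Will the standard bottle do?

**Best answer:** Yes. Insulin is a concern during ETV2 induction, when it can reduce purity and a nearly confluent layer in plain DMEM/F12 is the better starting point. Labs differ on that effect, so anyone troubleshooting induction should compare media on their own clone.

Your cells will meet B-27 only after converting, as your flow data show. At that stage insulin is acceptable and the aim is growth. Replate at about 30,000 cells/cm² with 2% standard B-27 and 20 ng/mL FGF2, then repeat the staining before your scratch assays.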